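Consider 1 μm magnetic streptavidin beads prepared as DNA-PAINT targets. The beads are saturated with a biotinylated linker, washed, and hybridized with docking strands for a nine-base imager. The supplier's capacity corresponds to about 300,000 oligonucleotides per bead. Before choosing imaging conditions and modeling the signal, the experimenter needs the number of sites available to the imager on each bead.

Count binding events over whole beads, and convert them to sites with a kinetic simulation. Capacity can overstate the usable number a thousandfold for this preparation, so expect hundreds. Packing estimates also run high, and bulk assays include unreachable strands. The shortfall is unexplained and documented for only one product, so measure your own.

Use inclined (HILO) illumination with an astigmatic lens, since TIRF reaches only the bottom. Choose concentration c and duration t so that n = k_on × c × t is near one. At 10⁶ M⁻¹ s⁻¹, 500 pM for 30 minutes gives 0.9. Record 100 ms frames, isolate each bead with DBSCAN, and merge consecutive localizations at one position into events.

Simulate beads with N sites using your imager's kinetics, and find the N that reproduces each event count E. Roughly, N ≈ E/n. Check that half the movie gives the same N and that noncomplementary beads give far fewer events.

Report the distribution as origami-equivalent accessible sites, because it assumes the on-rate measured on DNA origami. Keep that rate in your model.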